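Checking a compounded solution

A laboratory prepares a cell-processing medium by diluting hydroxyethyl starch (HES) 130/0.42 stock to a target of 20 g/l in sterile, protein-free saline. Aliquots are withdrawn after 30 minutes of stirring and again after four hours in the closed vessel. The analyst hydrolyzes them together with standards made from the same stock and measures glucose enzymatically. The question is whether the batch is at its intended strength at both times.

An enzymatic assay measures only the unsubstituted portion of HES. Calibration against the stock allows for the unseen portion, provided that it makes up the same fraction of sample and standard.

This proviso matters when HES has circulated in the body. There, lightly substituted material appears to be broken down and removed first, and the remainder is measurably more substituted by the end of a half-hour infusion. Enzymatic results then run low, and a total-glucose reagent such as o-toluidine is required.

Sterile, protein-free saline provides neither degrading enzymes nor a route of elimination. The polymer is the same at four hours as it was in the stock, so ordinary calibration is valid.

Fit the standards to A = a + bC, where A is absorbance and C is HES concentration. For each aliquot, calculate C = (A − a)/b and multiply by any dilution made for the assay. Average the replicates and compare each time point with 20 g/l, using the laboratory's acceptance limits. Apply no correction for substitution. A low result calls for the usual checks of pipetting, mixing and preparation.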